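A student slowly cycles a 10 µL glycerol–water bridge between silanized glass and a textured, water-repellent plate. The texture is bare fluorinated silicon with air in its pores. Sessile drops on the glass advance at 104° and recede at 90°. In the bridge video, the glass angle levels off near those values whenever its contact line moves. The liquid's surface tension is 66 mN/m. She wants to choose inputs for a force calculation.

Question 1. When would separately measured angles be unsafe to use for the glass?

Answer. They become unsafe when the opposite surface is infused with oil that can travel over the bridge. The oil may form a pinning ridge on the glass, roughly doubling its angle range and removing the plateaus while the infused end slides.

Question 2. Does that apply here?

Answer. No. The pores contain air, so there is no oil to cloak the bridge or build a ridge. The plateaus in the video agree with the sessile drop values, as expected for ordinary contact angle hysteresis.

Question 3. How should she calculate the force?

Answer. She should use 104° while the glass contact line advances and 90° while it recedes. Between those limits, she holds the radius fixed and lets the angle vary. With γ = 66 mN/m, she evaluates F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), taking the contact radius R and signed principal curvature radii R₁ and R₂ at the glass. The usual dry-surface treatment is appropriate.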